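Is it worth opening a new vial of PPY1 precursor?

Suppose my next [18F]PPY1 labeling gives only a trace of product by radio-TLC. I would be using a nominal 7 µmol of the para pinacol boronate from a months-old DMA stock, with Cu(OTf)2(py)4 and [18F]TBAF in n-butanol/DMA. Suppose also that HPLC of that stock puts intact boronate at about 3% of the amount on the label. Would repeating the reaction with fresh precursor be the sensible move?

Yes, use fresh precursor. There is a situation in which spending more boronate is the weaker choice, namely when a full 7 µmol of this compound is present and still converts poorly. In that case, stirring the copper and fluoride for 5 minutes at room temperature before adding the boronate roughly doubles conversion, and does more than raising the charge to 12 µmol.

Your HPLC value would put you in a different position. Three percent of 7 µmol is about 0.2 µmol, so almost none of the intended substrate would be going into the reaction. Whatever destroyed it, changing the order of addition cannot bring it back. Fresh material simply restores the amount you meant to use, and there is no reason to spend activity optimizing around the old solution.

Discard that stock and confirm by HPLC that the new solid is intact. Then dissolve 3 mg (about 7 µmol) in 300 µL of DMA on the day of synthesis and repeat your labeling.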